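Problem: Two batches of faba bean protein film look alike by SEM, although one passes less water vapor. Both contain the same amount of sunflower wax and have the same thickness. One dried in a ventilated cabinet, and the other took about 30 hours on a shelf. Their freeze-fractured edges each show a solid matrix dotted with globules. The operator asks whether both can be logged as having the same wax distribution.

Explanation: Matching fractures do not establish matching distributions. Wax-rich and protein-rich regions can break with similar relief, concealing surface layers. Slow drying allows more time for separation, although hidden layering is sparsely documented and must be checked in each batch.

Action: Repeat both drying schedules with Sudan III mixed into the wax before homogenizing, and include lipid-free blanks. The essential comparison is between cross-sections under differential interference contrast at around 200×. Look for red borders at the top and bottom, discounting edge effects shared by the blanks.

Follow with SEM of both faces at 1000–2500×, covering several spots because crusts may be patchy. Leave spare emulsion at each drying temperature for the full drying period. Creaming suggests segregation, but never justifies skipping the underside. Treat permeability, gloss and contact angle relative to the blanks as secondary evidence.

Record: Log a batch with bands and globules as partly stratified. Log it as dispersed only if the stain extends throughout and the faces agree. Until then, enter "globules present, surface enrichment not excluded".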